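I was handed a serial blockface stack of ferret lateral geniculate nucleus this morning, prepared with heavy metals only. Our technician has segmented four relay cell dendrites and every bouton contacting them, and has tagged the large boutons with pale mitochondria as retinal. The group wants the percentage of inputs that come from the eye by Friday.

Totaling those tags could overcount. Interneuron dendritic terminals, called F2 boutons, can match retinal boutons in volume and have pale or ambiguous mitochondria. I'll search each candidate's entire surface, and any that both makes and receives synapses becomes F2. I'll trace the rest: a parent dendrite with presynaptic sites means interneuron, while an axon with consistently pale mitochondria supports retinal origin. Unclear cases stay unresolved. Until then, my count is only putatively retinal. The evidence comes from mice and varies between labs, so I'll score confirmed interneuron terminals blind to check their pallor in ferret.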